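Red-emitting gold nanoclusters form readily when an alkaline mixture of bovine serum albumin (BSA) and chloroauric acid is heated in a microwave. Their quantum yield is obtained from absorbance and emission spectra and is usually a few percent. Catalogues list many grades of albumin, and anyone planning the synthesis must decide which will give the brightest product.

Protein purity and lipid content are independent specifications. Settle purity first, because moving from a 96% grade to at least 98% can improve the yield by roughly two fifths. If the protein will be used unmodified, choose one that retains its fatty acids. Defatted albumin unfolds more readily, but alkali and heat erase that advantage, and its clusters are slightly dimmer.

The brightest product comes from loading pure, defatted BSA with six molar equivalents of palmitic acid:

Palmitic acid mass = 6 × BSA mass × 256/66,400.

Deliver this from a 15 mg/mL solution in ethanol, either ahead of the reaction or as soon as it ends. The yield rises by about one quarter of its starting value.

This guidance rests on a single recipe and protein source. Confirm it by dosing portions of one fresh batch with 0, 1, 2 and 6 equivalents, matching their ethanol content and age. Larger doses and additions to ordinary BSA have no demonstrated advantage. Where a visible glow is enough, either high-purity grade will serve.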